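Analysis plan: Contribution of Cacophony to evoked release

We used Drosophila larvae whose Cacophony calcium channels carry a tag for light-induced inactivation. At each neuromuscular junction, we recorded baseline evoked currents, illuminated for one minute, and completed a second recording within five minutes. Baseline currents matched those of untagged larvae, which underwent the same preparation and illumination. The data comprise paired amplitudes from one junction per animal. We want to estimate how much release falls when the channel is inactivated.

Days of RNAi against one active-zone gene can deplete its partners, as when Rbp knockdown roughly halves unc-13 mRNA. Such experiments need partner expression as a primary readout. Here, each junction is measured within minutes of its own normal baseline, leaving too little time for altered gene expression to appreciably change synaptic protein levels. A partner expression panel is therefore unnecessary.

We will divide each junction's post-illumination amplitude by its baseline, compare these ratios between tagged and untagged animals, and report the difference, with its 95% confidence interval, as the effect of acute inactivation.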